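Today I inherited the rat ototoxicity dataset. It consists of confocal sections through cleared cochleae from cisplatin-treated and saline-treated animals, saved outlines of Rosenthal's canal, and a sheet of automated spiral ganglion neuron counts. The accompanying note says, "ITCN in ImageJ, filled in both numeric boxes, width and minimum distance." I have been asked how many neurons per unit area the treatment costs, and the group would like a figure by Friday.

The note mentions only two boxes, and neither is a threshold. That points to the ITCN from ImageJ's own website, which reportedly offers no such setting and works at 0.0. I will open the installed copy to confirm it.

If I am right, faint bright spots have probably been scored as neurons, however well the width was chosen. Simply subtracting the group means would carry that inflation into my estimate of neurons lost.

It is tempting to multiply by 0.63, the shortcut for guinea pig counts that run about 1.6-fold high. But it is thinly supported even there, and these are rats. Since I have the outlines, I will fetch the UC Santa Barbara version and process them again at 0.1.

I then need coded areas from every turn and both treatments to count by eye. My total over the program's total will be our rat factor, and density will be 10,000 × calibrated count / area in µm². Friday's legend must say which version, threshold and factor I used.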